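Does choosing a wavelength amount to choosing a molecule? Plant scientists follow photosystem I, one of two light-converting complexes, by its far-red fluorescence in frozen leaves. But photosystem II has a long emission tail that reaches the same detector. Crediting that light to photosystem I exaggerates the energy passing between them. An instrument accepts whatever shines within its window.

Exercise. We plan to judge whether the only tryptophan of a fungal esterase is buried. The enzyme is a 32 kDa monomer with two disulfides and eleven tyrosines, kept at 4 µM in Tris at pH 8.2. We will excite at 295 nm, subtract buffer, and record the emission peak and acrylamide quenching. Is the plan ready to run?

Solution. The plan relies on an optical setting to single out one emitter. Any second emitter that responds to that setting, and is missing from the blank, will be counted with the first.

Here tryptophan corresponds to photosystem I, and ionized tyrosine could supply the stray light. Some protein tyrosines have a pKa of 7–8, far below the usual 10.5. The resulting tyrosinate absorbs at 295 nm and emits at 340–345 nm, so a buried tryptophan could seem partly exposed. For this esterase that is only a suspicion, but the plan cannot exclude it.

Excitation at 295 nm does not guarantee emission from tryptophan alone. Before interpreting the peak or quenching, replace the tryptophan and measure that variant at the same concentration, pH and settings. If its emission is negligible, proceed. If it emits, incorporate 7-azatryptophan at the original site, excite at 310 nm and detect near 380 nm. Confirm that unlabelled esterase gives no band there and that labelled esterase remains active.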